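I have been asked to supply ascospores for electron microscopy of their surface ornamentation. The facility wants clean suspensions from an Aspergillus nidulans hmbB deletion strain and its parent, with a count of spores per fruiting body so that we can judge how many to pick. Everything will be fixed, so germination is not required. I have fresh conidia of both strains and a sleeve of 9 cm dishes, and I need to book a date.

Most people would tape the plates on day two to encourage fruiting, then seal them harder if the yield was poor. That would get me parental spores and little else. This mutant seems to want only partial oxygen restriction, and makes minute, mostly empty cleistothecia both under tape and on ordinary unsealed plates.

So I will pour 40–45 mL of complete medium per dish and leave the lids unsealed, at 37 °C in the dark. I need free colony rims, because that is where the scarce full-sized bodies appear. The recipe is not widely tested, so I will also keep taped and normal-depth unsealed plates as checks.

I should book four to six weeks ahead and watch for drying. Over that interval I can expect a rise from about ten thousand to a hundred thousand spores per large body. Viability meanwhile fades to nothing, so I will submit both ages with age-matched parents and warn that most mutant spores were already nonviable.

Before pooling, I will clean, measure and crush ten individually, counting under the microscope to exclude reddish debris.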